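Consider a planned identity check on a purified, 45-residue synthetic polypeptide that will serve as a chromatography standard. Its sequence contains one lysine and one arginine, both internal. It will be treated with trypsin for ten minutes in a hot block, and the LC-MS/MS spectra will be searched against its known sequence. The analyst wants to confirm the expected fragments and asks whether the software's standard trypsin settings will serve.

Count the internal cleavage sites before choosing any setting. Trypsin cuts after lysine and arginine, so this molecule has at most two. Its possible tryptic products are three fully cut fragments, two fragments that each retain one site, and the intact chain, which retains both. The standard limit of two missed cleavages admits all six, however little cutting takes place.

A short, heated digest does call for a higher limit in some samples. In formic acid/acetonitrile extracts of Gram-negative bacteria, it leaves many peptides with three to five uncut sites. A search limited to two never scores them and loses more than half of the identifiable peptides. That loss requires a chain with at least three internal sites, which this standard does not have. Raising the limit to five would generate exactly the same candidates from its sequence.

Check as usual that the mass, length and charge ranges cover the products you want to see, including the intact chain if it is of interest. Then run the search with the limit left at two.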